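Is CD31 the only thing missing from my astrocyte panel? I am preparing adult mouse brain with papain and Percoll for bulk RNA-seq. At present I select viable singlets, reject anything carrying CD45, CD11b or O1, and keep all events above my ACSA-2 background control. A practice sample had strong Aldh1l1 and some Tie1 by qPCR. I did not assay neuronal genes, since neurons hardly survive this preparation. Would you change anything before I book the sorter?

Change the ACSA-2 gate first. Taking everything above background admits an intermediate population that supplies neuronal RNA along with your endothelial signal, and CD31 does not target neuronal material. Neurons need not survive to contribute, because fragments without nuclei can pass all your current gates.

Draw one gate on the bright events and another on the intermediate ones. They look different on forward versus side scatter, which helps you set the dividing line. Keep your exclusions and sort just the bright population. Expect very little of either contaminant, even without CD31, and confirm with Snap25 and Tie1 qPCR.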